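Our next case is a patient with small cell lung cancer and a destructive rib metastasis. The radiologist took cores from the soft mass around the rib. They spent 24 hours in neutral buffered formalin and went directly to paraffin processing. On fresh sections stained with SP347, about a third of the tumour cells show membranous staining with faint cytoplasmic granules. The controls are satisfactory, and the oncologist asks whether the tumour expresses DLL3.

Most of you would score the slide and call it positive, and here you would be right. Membranous staining becomes suspect when it appears alone after a day or two in formic/hydrochloric acid, which can make negative cells stain. We would hold such a case as indeterminate. But these cores went straight from formalin to processing and never met a decalcifier. Coming from a rib lesion does not itself create the artefact, and weak cytoplasmic granules with membranous staining are acceptable in routinely processed tumour. Record both compartments and report DLL3 expression as present.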